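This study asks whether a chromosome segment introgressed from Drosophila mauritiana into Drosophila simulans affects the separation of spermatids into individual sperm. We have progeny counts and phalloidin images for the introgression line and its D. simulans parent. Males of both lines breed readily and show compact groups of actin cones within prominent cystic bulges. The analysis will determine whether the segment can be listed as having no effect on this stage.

The existing data leave the line unresolved. Scattered cones or missing bulges and waste bags would have suggested a defect, but orderly cones can travel without separating spermatids, and successful cysts can sustain fertility. In D. melanogaster, these signs can conceal failure in around half the cysts. Evidence for this is sparse, so we will check our species directly.

1. Before collecting images, we will fix the largest difference from the parent line that counts as normal for each outcome.

2. We will cross-section testes from males aged two to four days for transmission electron microscopy, processing both lines together. The conclusion will rest chiefly on these sections.

3. We will select central cysts with differentiated mitochondrial derivatives, including an electron-dense major derivative. Young cysts normally share cytoplasm, and darkening starts before individualization, so parental testes will show how often these criteria admit unfinished cysts.

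4. We will score enclosure, requiring a separate membrane around each axoneme and its derivatives, and confirming the expected 64 spermatids in parental cysts. Multiple axonemes in shared cytoplasm will count as failure.

5. We will score cytoplasm removal as a second outcome, since enclosed spermatids may retain large cytoplasmic fingers. Active effector caspase signal persisting behind the bulge will be supporting evidence, provided the line stains.

6. We will count each cyst once, sample several males and report defective fractions per male. Zero failures in n independent cysts gives a 95% upper bound near 3/n. Excluding a 5% rate therefore takes at least 60 cysts, and more if failures cluster.

7. We will check mitochondrial differentiation and axonemal tubulin polyglycylation, because earlier abnormalities could make any failure secondary.

The segment will be listed as having no effect within our margin only if both outcomes meet it. Without usable sections, we will report only fertility and apparently normal cone movement.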